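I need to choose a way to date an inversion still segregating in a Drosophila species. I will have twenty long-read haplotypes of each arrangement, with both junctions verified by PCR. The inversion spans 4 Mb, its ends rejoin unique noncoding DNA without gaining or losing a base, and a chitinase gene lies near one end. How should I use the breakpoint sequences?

Misplaced junctions would be the common worry, but the PCR covers that. I do pause over timing an event from sequence at its edges, since that sequence can carry differences from some earlier event. When an inversion breaks between old tandem duplicates, comparing its two ends dates the duplication and makes the inversion too old.

That requires a copy at each end, however, and my ends are unique DNA with nothing added. I will be comparing the same locus between arrangements, so no duplication can enter the estimate.

I can use the ordinary population method. I will align noncoding DNA close to each junction, where exchange between arrangements is lowest, and calculate mean divergence between inverted and standard haplotypes. Subtracting diversity among the standard haplotypes allows for ancestral variation. Dividing the remainder by 2r, with r = 0.011 per site per million years, gives the approximate age.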